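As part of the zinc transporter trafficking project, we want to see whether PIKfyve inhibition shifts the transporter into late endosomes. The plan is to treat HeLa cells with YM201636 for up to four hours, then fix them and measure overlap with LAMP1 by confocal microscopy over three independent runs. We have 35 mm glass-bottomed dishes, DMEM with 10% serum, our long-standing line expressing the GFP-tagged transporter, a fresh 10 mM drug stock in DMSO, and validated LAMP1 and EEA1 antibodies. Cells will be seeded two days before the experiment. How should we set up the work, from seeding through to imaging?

PIKfyve inhibition should swell endosomes and lysosomes into obvious vacuoles within an hour or two. That gives us a handy sign that the drug is working in serum, but it also changes what we are measuring. Pixel overlap compares conditions fairly when the compartments keep roughly the same size and shape. Here, small crowded puncta will become large rings, so the LAMP1 area could grow and capture more GFP by chance. Conversely, transporter inside a vesicle could become resolvable from its membrane, lowering the overlap without having changed compartment. We are confident about the swelling, though less sure which way it would bias the result.

Acid quenching of GFP worries us less, because fixation and permeabilisation remove the pH gradient. Uneven expression in an old line should affect drug and vehicle dishes alike. Swollen early endosomes could be mistaken for late ones, but our EEA1 antibody lets us distinguish them and recognise compartments carrying both markers.

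We will seed about 100,000 cells per dish, aiming for 60 to 70% confluence two days later. We will give 800 nM YM201636 in complete medium, made through an intermediate dilution, for one, two or four hours, staggered to finish together with a four-hour matched DMSO control. Then we fix in warm 4% formaldehyde for 15 minutes, block and permeabilise with BSA and 0.05% saponin, and stain LAMP1 and EEA1 in red and far-red, keeping saponin present. Sequential confocal stacks of about 30 cells per condition, at fixed, unsaturated settings, should suffice, with each run counting as one replicate. In place of a simple pixel correlation, we will measure the fraction of cellular GFP within filled LAMP1 outlines, scoring EEA1-positive ones separately, and compare it with the fraction of cell volume they occupy. We call a shift only if the GFP gain exceeds what that extra volume would capture by chance.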